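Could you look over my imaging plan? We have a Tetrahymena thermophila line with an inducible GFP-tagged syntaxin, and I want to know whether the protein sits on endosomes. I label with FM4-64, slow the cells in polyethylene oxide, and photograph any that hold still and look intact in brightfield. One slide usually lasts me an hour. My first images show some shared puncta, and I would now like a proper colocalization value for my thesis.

The main thing to change is how you choose cells. Under a coverslip, Tetrahymena can form apparent multivesicular phagosomes that accumulate FM4-64, increasingly with time and particularly in polyethylene oxide (PEO). An intact brightfield outline does not rule them out. They should lower your dye overlap if they lack syntaxin, and could raise it if they carry it or autofluoresce. The evidence is only descriptive, so include the final checks.

1. Induce just enough to see the pattern. Reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA.

2. Give 5 µM FM4-64 for five minutes, pellet and resuspend. Mix 1:1 with 6% PEO (900 kDa) immediately before mounting.

3. Follow one test slide, watching for dye-filled bodies of phagosome size that enclose smaller vesicles. Write an exclusion rule that spares ordinary food vacuoles and normal posterior endosome clusters. Note when affected cells become common, and retire later slides before that age.

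4. Start imaging promptly and remount often.

5. Most importantly, hide GFP and inspect each cell from top to bottom in the dye channel. Accept it only if it has few or no such bodies. Reject affected cells whole, because their other trafficking may also be disturbed. Record each rejection and the minutes since mounting.

6. Acquire single confocal planes with both channels at once, and threshold each separately to keep bright structures. Each channel's score is its summed intensity where the masks coincide, divided by its summed intensity within its own mask.

7. Plot scores and rejection rates against mount age. If scores drift, compare fresh and old mounts at equal times after labeling, since dye also moves through the cell normally.

8. Compare rejection rates with untagged cells. Bodies present from the outset only in your syntaxin line may be a real phenotype, which you should report.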